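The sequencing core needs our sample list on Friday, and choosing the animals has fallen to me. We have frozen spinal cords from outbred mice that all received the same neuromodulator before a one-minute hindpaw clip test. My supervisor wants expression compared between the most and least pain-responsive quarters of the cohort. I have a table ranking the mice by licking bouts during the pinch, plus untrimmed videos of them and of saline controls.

Every gene we find will depend on these labels, so I need to know who is at the bottom of the ranking. Some may hardly have noticed the clip. Others may have shaken the paw so persistently that they seldom licked. Pooling them would blur the expression contrast or even reverse it.

Before picking tubes, I will timestamp shaking and licking episodes before, during and after the pinch. My labels will rest on shaking seconds with the clip attached, licking in that minute, and licking over an equal recovery window. I will use five minutes if the footage allows and the saline mice settle within it.

Heavy shakers that keep licking afterward belong among the strong responders, however few bouts the table shows. Weak responders must show little of either behavior, no switch to escape attempts, and ordinary movement.

Support for this displacement is still slim, so I will plot the two behaviors mouse by mouse and read the timelines of the low lickers. Then I can send the list.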